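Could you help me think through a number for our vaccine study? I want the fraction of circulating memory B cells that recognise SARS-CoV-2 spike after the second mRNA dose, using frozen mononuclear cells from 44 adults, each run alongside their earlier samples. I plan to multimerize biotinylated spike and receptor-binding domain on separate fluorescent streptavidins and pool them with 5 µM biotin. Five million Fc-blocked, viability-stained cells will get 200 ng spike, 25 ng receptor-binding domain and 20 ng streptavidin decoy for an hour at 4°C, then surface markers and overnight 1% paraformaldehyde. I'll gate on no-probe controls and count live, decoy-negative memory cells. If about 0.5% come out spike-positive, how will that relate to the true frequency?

The measured frequency counts memory cells whose receptors retain enough spike multimer to cross the gate, so errors can run either way.

False positives are the first concern, since no-probe controls reveal autofluorescence but not probe sticking. The decoy removes streptavidin binders and generally sticky cells, while free biotin limits probe exchange. Residual background, including cells that recognise the fluorophore, would need to approach 0.1% to matter much. A few hundredths of a percent is a reasonable rough expectation, and any pre-vaccination samples from uninfected donors will provide a check.

Missed cells are the second concern. The receptor-binding domain could compete with spike, but the two probes supply broadly comparable amounts of that domain, and each cell has many receptors. Shared binders should therefore stain with both. Very weak binders may escape, although multimer avidity and affinity maturation limit that loss. Mild fixation after staining should preserve bound probe.

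A result of 0.5% should therefore be a fair estimate of the true frequency, perhaps omitting some weak binders. Five million cells would yield very roughly 50,000 to 100,000 memory cells and 250 to 500 positive events, which is ample. The plan can proceed as described.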